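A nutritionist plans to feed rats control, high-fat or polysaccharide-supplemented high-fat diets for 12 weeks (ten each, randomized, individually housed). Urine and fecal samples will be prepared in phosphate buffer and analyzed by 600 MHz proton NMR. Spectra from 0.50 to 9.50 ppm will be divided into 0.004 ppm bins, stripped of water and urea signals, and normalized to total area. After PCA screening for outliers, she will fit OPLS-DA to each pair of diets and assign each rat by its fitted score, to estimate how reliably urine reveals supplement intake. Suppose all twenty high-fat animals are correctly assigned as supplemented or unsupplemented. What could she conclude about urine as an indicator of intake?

The thing to look at is how each rat gets its assignment. Nine ppm in 0.004 ppm steps gives 2,250 bins, or roughly 2,000 after exclusions, against just twenty animals in this comparison. OPLS-DA uses the diet labels to find a separating direction, and the fitted scores come from those same animals. Each rat's known diet has therefore helped build the rule that classifies it.

Could that alone produce twenty out of twenty? It easily could. Even allowing for correlation among neighboring bins, there is ample independent variation to separate almost any division of twenty rats, especially once orthogonal components are added. Shuffled labels would probably give perfect or nearly perfect assignment too. Randomization and individual housing protect against confounding, but neither they nor PCA screening prevent this overfitting. The supplement may well change urinary metabolites through gut fermentation, but you would expect much the same fitted result whether it did or not.

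She can conclude only that the model fits its training data, so the 100% says essentially nothing about how reliably urine reveals intake. She should predict held-out rats, repeating scaling, any bin selection and the choice of component number within each training fold, and compare that accuracy and Q² with the same procedure run on permuted labels. Her existing spectra will do for this. If performance clearly beats the permutations, she has a candidate urinary signature, whose reliability she can then measure by applying the fixed model to a new cohort.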